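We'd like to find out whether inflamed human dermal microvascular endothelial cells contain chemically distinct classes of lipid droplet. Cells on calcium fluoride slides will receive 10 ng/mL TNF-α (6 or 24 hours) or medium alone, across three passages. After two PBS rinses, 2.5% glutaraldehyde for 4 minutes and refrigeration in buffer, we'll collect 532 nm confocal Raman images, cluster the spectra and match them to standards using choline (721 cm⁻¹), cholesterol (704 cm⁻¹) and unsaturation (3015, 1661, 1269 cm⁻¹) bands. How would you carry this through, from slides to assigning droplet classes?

Let's follow the lipid from the living cell to the spectrum. The PBS rinses remove medium but leave intracellular droplets, and with no alcohol or detergent, we have nothing to extract their cores. Glutaraldehyde could react with the amines of phosphatidylethanolamine and phosphatidylserine, adding signal near 1661 cm⁻¹. But triglycerides, cholesterol, its esters and phosphatidylcholine have no reactive amine. Adducts would have to rival the concentrated core signal to invent a class, which is implausible after four minutes, and they wouldn't reproduce coordinated changes at 3015 and 1269 cm⁻¹.

In the refrigerator, the lipid stays put but remains unfixed, so it can slowly oxidise or become more ordered. A few days in the dark should change little, provided we match storage times and return slides to one measurement temperature.

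At the microscope, our focal volume also collects neighbouring material. A droplet's phospholipid monolayer is tiny, so a strong 721 cm⁻¹ band could come from adjacent membranes, a multilamellar body or adenine near 725 cm⁻¹. This matters mainly for the smallest objects, and we can check it with depth scans and the nucleic acid band near 785 cm⁻¹.

So we can go ahead as planned. We image in buffer with a water-immersion objective, at a power that leaves repeat spectra unchanged. We remove cosmic rays, subtract background, normalise, and cluster all conditions together, then extract one core spectrum per droplet. We calibrate the 1661/1444 cm⁻¹ ratio against standards for unsaturation, confirming with 3015 and 1269 cm⁻¹. We assign cholesterol from 704 cm⁻¹, assess esterification using the carbonyl near 1740 cm⁻¹ and whole-spectrum fits, and call choline-rich objects phospholipid-rich bodies unless they show a neutral core. We accept classes that form separate groups, independent of droplet size, across all three passages, and compare their counts per cell in controls and at 6 and 24 hours.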